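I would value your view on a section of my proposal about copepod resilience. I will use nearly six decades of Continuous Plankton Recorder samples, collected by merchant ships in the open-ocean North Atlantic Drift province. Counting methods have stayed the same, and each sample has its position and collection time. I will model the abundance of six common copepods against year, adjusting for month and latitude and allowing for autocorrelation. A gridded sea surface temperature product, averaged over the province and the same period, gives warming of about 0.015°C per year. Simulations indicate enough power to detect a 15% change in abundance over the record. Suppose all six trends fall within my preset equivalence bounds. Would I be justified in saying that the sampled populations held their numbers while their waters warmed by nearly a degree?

Preset equivalence bounds and adequate power would give you positive evidence of stability, provided the confidence intervals, and not just the estimates, fall inside them. Unchanged counting methods remove an obvious source of drift, and you have allowed for season and autocorrelation. Changes in ship speed could affect filtering somewhat, but are unlikely to cancel real trends neatly in six different copepods. The arithmetic also works, since 0.015°C a year gives almost 0.9°C over the record.

But whose waters warmed by that much? Your temperature figure describes the whole province, whereas your copepods come from shipping lanes that cover it unevenly and shift as routes open and close. Warming in the North Atlantic is far from uniform, and the subpolar waters toward the northwest have warmed little. Temperature also varies across the province by several degrees, so a modest drift in sampling toward cooler water could offset the entire trend. Adjusting abundance for latitude helps, but isotherms here do not simply follow latitude, and that adjustment does nothing to establish how much the sampled locations warmed.

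Suppose the later tows fell increasingly in cooler water, or the main routes crossed areas that barely warmed. All six abundance trends could be flat because the animals you caught experienced little change. You would then be reporting resilience to an exposure they never had, and your power simulations would give no warning because they concern only abundance. I do not know that the routes behaved this way, but the provincial average cannot rule it out.

I would therefore not make that statement yet. Use each sample's position and date to extract its temperature from the gridded product, then estimate the trend in those matched values, both unadjusted and with the same adjustments as your abundance model. This needs no new sampling. If both show warming near 0.9°C, your sentence is well supported for the sampled surface waters. If they show much less, report stable abundance alongside that smaller figure, and limit the resilience claim to match.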